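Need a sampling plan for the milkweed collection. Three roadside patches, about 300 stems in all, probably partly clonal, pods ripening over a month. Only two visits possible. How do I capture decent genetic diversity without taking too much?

I'd take one pod from each of 30 to 45 widely spaced stems, spread across all three patches. Seeds within a milkweed pod usually share one father, so extra mothers add much more diversity than extra seeds.

Walk the full length of each patch and choose stems at least 5 m apart, or as far apart as it allows, to reduce repeat sampling of clones. Differences in pod shape, stem colour and ripening time help distinguish them. Aim for 10 to 15 pods per patch, taking fewer from a compact, uniform one. Count the pods first, since many stems bear none, and keep your total below 20% of each patch's crop.

Visit when the first pods are splitting and again about two weeks later, taking half each time from different stems. A ripe pod opens at the seam under gentle pressure and has brown seeds. On the first visit, flag your later pods and put mesh bags or loose rubber bands around them so they can't shed. Ask about mowing dates when you get the road authority's permission.

Put each pod in its own paper bag, labelled with patch, position and date, then remove the floss and dry the seed somewhere cool and airy. Keep families separate for research or banking, or pool equal numbers from each for restoration.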